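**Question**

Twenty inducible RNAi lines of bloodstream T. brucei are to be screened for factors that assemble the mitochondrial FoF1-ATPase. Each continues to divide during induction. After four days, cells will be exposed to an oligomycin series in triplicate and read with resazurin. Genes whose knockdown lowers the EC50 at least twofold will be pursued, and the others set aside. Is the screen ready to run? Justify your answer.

**Model answer**

The screen rejects genes on one distant outcome, survival. Wherever machinery exceeds demand, substantial damage may barely register in such an outcome, and necessary parts seem optional. A poorly colonising Borrelia mutant, for instance, can equal its parent in immunodeficient mice, probably because bacterial numbers level off. Only a more exacting test, with fewer bacteria, separates them.

The trypanosome's surplus ATPase provides a comparable cushion. Oligomycin might be expected to remove it, but in practice even strong subunit knockdowns shift its EC50 only slightly more than twofold. They would scarcely pass this threshold, and milder assembly defects would probably be discarded.

The screen is therefore not ready. It should use carboxyatractyloside, which blocks ATP import through the ADP/ATP carrier and can shift the EC50 of strong knockdowns by tenfold or considerably more. The reason is unproven, and assembly factors may behave differently. First pilot both drugs on a viable OSCP subunit knockdown and on parental cells, with and without inducer, checking that millimolar carboxyatractyloside is soluble and affordable. Then screen with nine or ten threefold dilutions, calculate EC50(uninduced)/EC50(induced), and set the threshold from the variation in parental log ratios.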